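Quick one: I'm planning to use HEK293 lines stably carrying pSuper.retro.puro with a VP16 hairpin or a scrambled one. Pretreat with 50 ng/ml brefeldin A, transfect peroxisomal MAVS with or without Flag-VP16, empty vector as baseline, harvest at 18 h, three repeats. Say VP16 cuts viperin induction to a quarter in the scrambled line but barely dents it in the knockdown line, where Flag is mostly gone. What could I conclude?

You could conclude that VP16 suppresses viperin induction by peroxisomal MAVS, and that the suppression depends on VP16 being expressed. A stable hairpin could shift viperin through off-target or antiviral effects, but you compare MAVS with and without VP16 within each line, so a general shift largely cancels. To fake the rescue, the hairpin would have to make induction resistant to VP16 by some separate route, which is far-fetched when MAVS still induces viperin and the Flag signal has mostly gone. The small remaining dent fits the small amount of VP16 left. Report the roughly 75% suppression and its reversal by knockdown, with each line normalised to its own empty-vector baseline.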